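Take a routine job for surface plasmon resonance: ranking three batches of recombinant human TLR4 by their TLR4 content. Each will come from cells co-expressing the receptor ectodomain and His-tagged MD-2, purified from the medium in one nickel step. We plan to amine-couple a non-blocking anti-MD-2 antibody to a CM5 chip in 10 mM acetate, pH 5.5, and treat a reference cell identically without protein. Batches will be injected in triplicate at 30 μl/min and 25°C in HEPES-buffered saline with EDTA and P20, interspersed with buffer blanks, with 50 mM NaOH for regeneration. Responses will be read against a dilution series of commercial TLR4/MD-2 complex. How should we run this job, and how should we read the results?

The detail to notice is that both the purification and the chip select for MD-2, while the quantity we want is TLR4. The instrument reports bound mass without identifying it, so we must ask whether MD-2 can arrive without its partner.

Here it readily can. MD-2 is secreted on its own, often as disulfide-linked oligomers, and co-expression commonly produces an excess. The nickel column collects this free protein along with the complex, and no later step separates them. Free MD-2 is roughly a quarter of the mass of the complex, but it can be abundant, it competes for the same antibody sites, and its oligomers bind avidly. Its proportion can also differ among batches. A batch rich in MD-2 and poor in TLR4 could therefore outrank a better one.

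Our controls would not expose this. The reference cell and blanks correct for bulk effects, drift and nonspecific binding, whereas free MD-2 binds specifically. Triplicates would reproduce the error, and the commercial curve applies only if our batches have the same composition as the standard.

We should therefore make the measurement depend on TLR4. The simplest change is to couple an anti-TLR4 antibody that recognizes the ectodomain when MD-2 is bound. We can keep the flow rate, temperature, buffer, reference cell and blanks, and confirm that 50 mM NaOH regenerates the new surface without loss of activity. We then inject several dilutions of each batch in triplicate and read the initial binding slopes against the commercial series, within its linear range. MD-2 alone should give no response, and a second injection of anti-MD-2 can confirm that the captured receptor carries its partner.

We rank the batches by that TLR4-dependent signal. Responses from the original chip measure only MD-2-containing material and cannot establish which batch has the most TLR4.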